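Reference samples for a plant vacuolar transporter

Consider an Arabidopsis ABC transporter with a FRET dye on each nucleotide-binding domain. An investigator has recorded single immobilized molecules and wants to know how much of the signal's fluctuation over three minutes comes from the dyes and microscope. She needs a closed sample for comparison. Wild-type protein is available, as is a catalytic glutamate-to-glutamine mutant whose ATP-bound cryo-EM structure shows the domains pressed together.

A noise estimate taken straight from the mutant could include real openings. Structures reveal which state is abundant, but an abundant state can be short-lived. Without hydrolysis, closure can still reverse, so the mutation gives tens of minutes of closure in TmrAB yet leaves MRP1 at its usual half minute.

Prepare the mutant, wild type with 1 mM orthovanadate, and untrapped wild type, all with 5 mM Mg-ATP and saturating substrate. Vanadate also needs testing because it leaves some transporters mostly open. Incubate until the high-FRET fraction plateaus, and keep the ligands present during imaging. Lower the laser power and lengthen the frames until traces outlast both the untrapped dwell and the required three minutes, remembering that slow frames can hide brief openings.

For each sample, measure closed occupancy and dwell time. Report molecules that never close, but omit them from kinetics. Obtain k_bleach from irreversible signal loss, then calculate 1/τ_closed = 1/τ_observed − k_bleach. Accept a trap only if it clearly outlasts the control. Keeping half the molecules closed for three minutes requires τ_closed above about 260 seconds.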